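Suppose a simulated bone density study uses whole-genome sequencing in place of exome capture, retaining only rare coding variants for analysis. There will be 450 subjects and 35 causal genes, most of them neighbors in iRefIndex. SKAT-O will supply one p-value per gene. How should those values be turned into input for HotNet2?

Once restricted to coding variants, these are effectively exome data. Each gene has few carriers, so a causal gene often earns a good rank but misses significance.

It follows that FDR < 0.05 excludes many causal genes. HotNet2 acts like a filter on the genes it is given, so sensitivity sinks toward that of single-gene testing, and with fewer than 20 genes it won't run. The entry requirement must therefore be looser.

However, thousands of null genes also produce some small p-values. Admit the top 50 or 100, and fewer than half the reported genes are causal. A local FDR inflection point is too unstable to settle the boundary.

This argues for a lenient threshold and a short list, although the exact numbers are practical choices. Let k be the larger of 20 and the number of genes with FDR < 0.5. At the best edge threshold, which takes knowledge of the answer, expect precision between about half and 90%, rising with cohort size. Assign −log p to the k best-ranked genes and zero to all others.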